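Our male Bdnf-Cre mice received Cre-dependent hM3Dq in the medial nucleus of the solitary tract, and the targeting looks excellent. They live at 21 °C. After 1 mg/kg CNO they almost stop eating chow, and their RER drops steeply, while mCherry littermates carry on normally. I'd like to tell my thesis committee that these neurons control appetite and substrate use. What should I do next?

The 1 mg/kg dose stands out, because it is roughly thirty times what these neurons may need. Driving them that hard can make mice cold and torpid, exaggerating both of your effects. Good targeting and unaffected littermates cannot exclude a state that the neurons themselves produce.

Repeat with vehicle and 0.03, 0.1, 0.3 and 1 mg/kg. Follow energy expenditure hourly, and check body temperature at 0, 2 and 24 hours. Show your committee intake and RER at the lowest effective dose that reduces neither temperature nor expenditure, probably around 0.03 mg/kg.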